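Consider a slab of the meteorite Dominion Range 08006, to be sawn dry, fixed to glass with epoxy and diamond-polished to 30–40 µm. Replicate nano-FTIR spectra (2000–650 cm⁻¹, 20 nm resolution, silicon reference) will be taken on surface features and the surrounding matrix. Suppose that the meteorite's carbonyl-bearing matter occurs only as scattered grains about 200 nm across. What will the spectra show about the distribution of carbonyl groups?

Let's put the sizes side by side. Our probe resolves about 20 nm and senses a few tens of nanometres into the surface, while each grain is about 200 nm across. An exposed grain is therefore ten resolution elements wide, and a spectrum from its centre should contain little contribution from the matrix. The carbonyl stretch, near 1700–1740 cm⁻¹, lies within our range and well away from the strong silicate bands around 850–1100 cm⁻¹.

Could preparation put a false carbonyl signal there? Epoxy can enter cracks and pores, and polishing can leave residue. To change our answer, that material would have to form a carbonyl-rich film across the matrix or pockets resembling the grains. Here the glue is applied beneath a section 30–40 µm thick, roughly a thousand times our probing depth, and dry sawing avoids cutting fluid. Common bisphenol epoxies also have little carbonyl absorption compared with their bands near 1510 and 1250 cm⁻¹, so any that reached the surface should be recognisable. A spectrum of exposed glue at the edge gives us the comparison. Occasional contaminated spots are plausible, but they are unlikely to erase the pattern.

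We could also miss grains, because a point spectrum samples so little area and buried grains contribute almost nothing. Targeting surface features helps, although some will be minerals. This affects how many positives we find and prevents a reliable abundance estimate, but it does not weaken the contrast when we land on one.

We should therefore see a patchy distribution: a reproducible carbonyl band on exposed organic grains, fading over a few tens of nanometres at their edges, and mainly silicate bands with little or no carbonyl in the surrounding matrix. The spectra would correctly show carbonyl groups confined to discrete submicrometre domains.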